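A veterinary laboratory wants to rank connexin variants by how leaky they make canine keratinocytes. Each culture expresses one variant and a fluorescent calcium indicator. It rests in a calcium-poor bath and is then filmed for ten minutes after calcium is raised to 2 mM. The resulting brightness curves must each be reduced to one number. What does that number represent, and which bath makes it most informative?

Calcium enters open hemichannels and then closes them, which probably explains the brief initial spike. Keratinocytes can follow this with a broad wave, possibly released from stores. Therefore, total area = spike area + wave area.

Because the spike lasts seconds and the wave lasts minutes, the second term dominates. Preincubating at 20 µM calcium favors opening but can eliminate that term, so sensitivity falls.

It follows that the bath should preserve the wave. Begin at 60 µM and, since this threshold is poorly established, compare neighboring concentrations for the clearest separation between blocked and unblocked cultures.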